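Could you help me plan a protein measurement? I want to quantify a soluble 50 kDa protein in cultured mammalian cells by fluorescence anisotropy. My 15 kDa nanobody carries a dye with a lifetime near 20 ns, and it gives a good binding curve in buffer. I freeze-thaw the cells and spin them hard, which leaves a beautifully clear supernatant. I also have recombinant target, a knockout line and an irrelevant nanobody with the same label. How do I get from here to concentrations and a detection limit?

The most important addition is a nuclease digestion before you characterize anything. Your clear supernatant still contains DNA and RNA, which can raise viscosity or bind a cationic dye. Either effect slows the free probe and looks like target binding.

The Perrin equation, r = r0/(1 + τ/θ), shows the cost. With r0 near 0.4, lifetime τ of 20 ns and rotational correlation time θ of roughly 0.6 ns per kDa, your probe should read about 0.12 free and 0.26 bound. Lengthening the free probe's θ by half gives 0.16, which uses up a quarter of that window.

1. Freeze-thaw three times in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. The enzyme needs magnesium.
2. Add a Benzonase-type nuclease that cuts both DNA and RNA. For 50 million cells per mL, start with 90 minutes at 37 °C.
3. Spin at 20,000 × g for 20 minutes at 4 °C, incubate the supernatant with probe for 10 minutes, and read.
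4. Subtract a parallel aliquot containing the irrelevant nanobody. Subtraction corrects the offset but cannot recover lost range.
5. Spike recombinant target into identically digested knockout lysate, staying below saturation. Keep total lysate constant by topping up with knockout lysate, and read concentrations from this curve.
6. Calculate the detection limit as 3.3σ/slope, using the standard deviation of digested, target-free blanks.

Before fixing the conditions, compare the control probe in buffer, digested lysate and lysate incubated without enzyme. Increase dose or time until background plateaus. Confirm by immunoblot that the target remains intact and soluble, and digest colder if it does not. Investigate any remaining offset with probe-free lysate for optical background, then test for nonspecific binding. Viscosity is a suspected mechanism rather than a proven one, so report the reduction you measure as nuclease-sensitive background.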